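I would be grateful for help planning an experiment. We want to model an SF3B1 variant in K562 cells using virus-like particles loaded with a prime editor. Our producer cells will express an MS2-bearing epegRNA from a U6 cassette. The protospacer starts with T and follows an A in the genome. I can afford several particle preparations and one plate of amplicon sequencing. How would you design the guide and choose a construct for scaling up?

Build your main guide with the native spacer, T and all. Most U6 protocols would have you prepend a G, which would mismatch your target. With particles like yours, that addition reduces editing about three- to fivefold at some sites. The loss varies, and the range rests on very few targets, so spend your preparations on a direct comparison.

1. Copy the 20 nucleotides directly upstream of the PAM, leaving the 5′ end as it is.
2. Make a second guide by changing the T to G and preserving positions 2–20. The limited evidence available puts this about level with the native spacer.
3. Make the conventional 21-nucleotide guide as your reference. Keep the rest of the epegRNA the same in all three.
4. Inspect the software output, overhangs and finished plasmids. An unnoticed G from any of them would defeat the comparison.
5. Produce and concentrate the three preparations side by side, by one procedure, so that handling differences do not pass for spacer effects.
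6. Treat the K562 cells with a series of matched volumes, in replicate, and collect DNA after 72 hours.
7. For each well, divide the correctly edited, indel-free reads by all aligned reads. Compare at doses below saturation, because a plateau can conceal a weaker guide.

If all three perform badly, transfect some recipient wells with guide plasmid and others with editor plasmid, then add particles 24 hours later. Include wells that receive particles alone. Improvement with only the guide plasmid tells you that guide supply is limiting. It will not tell you whether the fault lies in loading, delivery or the guide's lifetime.

Scale up whichever 20-nucleotide design edits better. Choose the extended guide only if its advantage exceeds the variation among your replicates.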